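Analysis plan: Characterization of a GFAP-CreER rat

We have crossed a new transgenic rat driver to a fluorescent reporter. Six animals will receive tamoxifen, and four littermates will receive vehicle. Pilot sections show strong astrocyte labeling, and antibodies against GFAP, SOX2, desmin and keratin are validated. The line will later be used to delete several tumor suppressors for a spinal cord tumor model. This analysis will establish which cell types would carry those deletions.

The usual approach assigns labeled cells to lineages using markers chosen from the promoter's known expression, so it cannot identify an unexpected lineage. Labeled endothelium would probably be scored as astrocyte endfeet or Schwann cells beside a vessel.

That error can decide a model's outcome. In mice, GFAP-CreER can reach a small share of skin endothelium, enough for nearly universal angiosarcoma when Pten, Trp53 and Ptpn12 are deleted, although losing only the first two causes no cutaneous vascular lesions. The evidence is limited to one mouse line, so our rats need their own measurement.

1. We will use the dose and induction age intended for the tumor study and process vehicle controls identically.
2. We will section spinal cord, brain and other organs, including mediastinum and head, paw and perianal skin, regardless of visible fluorescence.
3. Every tissue will receive CD31 staining in addition to the existing panel, with skin processed first. PROX1 will distinguish lymphatics.
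4. For the primary analysis, the scorer will select CD31-positive vessels with the reporter channel hidden, then examine each endothelial cell for reporter. Confocal stacks and nuclear ERG will separate endothelium from glia and pericytes. This search receives most of our imaging time.
5. We will divide double-positive cells by endothelial cells scored at each site. If none of N is positive, we will report an approximate 95% upper bound of 3/N. Our target is 3,000 cells per site, corresponding to 0.1%, spread over sections and animals because labeling can cluster.
6. Any endothelial labeling will trigger CD31/Cre co-staining for current expression and regular checks of the tumor cohort for dark skin lesions. It will be reported as a risk, since labeling alone does not predict tumors.

Any vascular tumors will undergo histology, staining and PCR for recombined alleles. Malignant, CD31-positive, PROX1-negative tissue will support angiosarcoma. Testing its origin will require the same deletions with an endothelial driver.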